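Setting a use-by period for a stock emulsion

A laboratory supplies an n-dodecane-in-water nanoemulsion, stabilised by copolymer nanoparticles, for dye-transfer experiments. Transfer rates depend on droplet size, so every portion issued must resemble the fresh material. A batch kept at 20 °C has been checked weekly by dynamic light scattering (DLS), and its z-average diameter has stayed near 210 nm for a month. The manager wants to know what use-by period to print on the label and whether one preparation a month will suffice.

The use-by period must rest on the whole size distribution. Dodecane is slightly soluble in water and migrates from small droplets to large ones by Ostwald ripening. In such emulsions, the z-average can stay nearly flat for weeks while the distribution broadens or develops a second population. The reason is unresolved, but DLS measures all sizes together. Analytical centrifugation resolves them better by separating droplets before detection.

1. Decide how much change in mean size and width the dye experiments can tolerate.

2. Retrieve the initial and final DLS polydispersities. A clear rise is already evidence of broadening.

3. Store a new batch at 20 °C and analyse replicate samples by centrifugation when fresh and then weekly. Start with 1% v/v droplets, 2 mm cells and speeds stepped from 500 to 4000 rpm.

4. Convert each creaming velocity v to a diameter using d = √[18ηv/(Δρa)], where η is the aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. Taking the droplet density as 0.75 g/cm³ neglects the denser particle shell, which biases absolute sizes but is acceptable for following change.

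5. Overlay the volume-weighted cumulative distributions. Record the mean, the standard deviation of each distribution and any coarse tail or second population. Give width particular attention, since it may reveal ageing first, and compare every change with replicate scatter.

6. Look for large droplets by optical microscopy. To test whether ripening is responsible, age a squalane control alongside. This far less soluble oil should show little change.

7. Set the use-by period at the last sampling time before the mean or width leaves tolerance or a second population appears.

Monthly preparation is justified only if that period covers a month. Recheck it for warmer storage or higher nanoparticle loadings, both of which can accelerate coarsening. The evidence for hidden growth covers only a few related copolymer systems and offers no correction factor, so this stock may pass, but it must be measured.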